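A yeast geneticist would naturally assume that any working phosphate transporter will restore growth to cells lacking their own. A weak one may not, probably because growth appears only when it meets the full demand. Supplying a little organic phosphorus can let its contribution show.

A biochemist might equally expect an active biotin-tagging enzyme to tag itself. Unfused AirID does not detectably do so, possibly because suitable lysines are inaccessible, although it readily labels an acceptor substrate. Both assays bundle the activity with another requirement, and a different observation can uncover what they miss.

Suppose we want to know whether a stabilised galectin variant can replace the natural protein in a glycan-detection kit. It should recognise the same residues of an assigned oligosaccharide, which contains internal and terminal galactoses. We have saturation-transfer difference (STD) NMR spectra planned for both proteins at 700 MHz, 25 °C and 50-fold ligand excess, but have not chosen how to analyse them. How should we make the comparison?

STD stands where growth and self-labelling stood, and its bundled requirement is a resolvable resonance. A key sugar residue can broaden until no STD remains, probably through exchange on and off the protein. If only the variant causes this, percentage maps would suggest altered recognition, and a usable reagent might be rejected.

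No supplement or new substrate is needed here, since the second observation is the line shape. Record the free oligosaccharide under identical conditions, and compare it with each protein's unfiltered off-resonance spectrum before selecting protons. If neither shows marked selective broadening, calculate (I_off − I_on)/I_off, normalize and compare. If either causes severe selective broadening, make no percentage map for it, and treat the broadened protons as probable participants. Then compare the proteins qualitatively, asking whether the same residues are implicated by either broadening or clear STD.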